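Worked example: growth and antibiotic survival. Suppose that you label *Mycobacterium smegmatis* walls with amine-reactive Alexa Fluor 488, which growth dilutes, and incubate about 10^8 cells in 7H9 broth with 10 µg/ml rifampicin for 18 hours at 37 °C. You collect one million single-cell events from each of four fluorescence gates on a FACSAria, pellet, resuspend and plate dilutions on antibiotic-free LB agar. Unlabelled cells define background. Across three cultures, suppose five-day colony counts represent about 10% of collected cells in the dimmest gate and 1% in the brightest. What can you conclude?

Picture a labelled cell entering rifampicin. If it keeps building wall and dividing, its dye is shared among descendants, which become dim. If it stops or dies early, it stays bright. After 18 hours it waits in a tube, passes through the nozzle and laser in a fraction of a second, and sits in collection fluid until pelleting. That wait is short compared with the exposure, and its fluorescence remains a record of its earlier growth.

Could the sorter kill it? A small rod with a tough mycobacterial envelope generally tolerates sorting well, and cells in every gate make the same journey. Uniform losses during sorting or pelleting would lower both percentages while preserving their ratio. To create your result, handling would have to remove about 90% of otherwise viable bright cells relative to dim ones. Drug-injured cells may be somewhat more fragile, but that much selectivity is unlikely. Plating an exposed sample before and after an ungated sort would measure the overall loss.

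Our cell might also travel stuck to a neighbour, giving that event two chances to form a colony. Such clumps carry more dye, however, so they would tend to improve recovery in the bright gate. Debris in the dim gate would lower recovery there. Both work against the difference you see. Once on the plate, the cell is effectively free of drug and has five days to recover, enough for most survivors.

You can conclude that cells which diluted the label most, consistent with growth during exposure, are about ten times as likely to form colonies afterwards as those that stayed brightest. The percentages describe recovery of cells present at 18 hours, rather than survival of the original inoculum. The association does not show that growth causes survival or that the survivors are heritably resistant, which would require regrowth and rechallenge.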